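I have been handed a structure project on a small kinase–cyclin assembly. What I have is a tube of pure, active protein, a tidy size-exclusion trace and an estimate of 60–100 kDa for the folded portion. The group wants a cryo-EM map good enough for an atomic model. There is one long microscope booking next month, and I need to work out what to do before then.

Most people would freeze in plain buffer, tune the ice and keep tilting in reserve. My worry is that these assemblies can settle almost entirely on one face, however tidy the trace. With a single view, Fourier coverage is the sine of the tilt angle, so 30° buys me only half, through effectively thicker ice.

I should therefore tackle orientation in the tube. I will order the short, lysine-rich cryo-EM additive peptide now and mix it in at 200 µM, on ice, with protein at 0.4 mg/mL. It may compete for the air–water interface, though that is unproven, and I cannot assume it works for every complex. I will make gold grids both with and without it.

Before the booking, I need at least 500 movies of each, taken all the way to 3D. Attractive class averages will not satisfy me. I want broad angular coverage, comparable resolution in different directions and no streaking. If neither sample passes, I will consider removing flexible domains before trying detergent or tilt.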